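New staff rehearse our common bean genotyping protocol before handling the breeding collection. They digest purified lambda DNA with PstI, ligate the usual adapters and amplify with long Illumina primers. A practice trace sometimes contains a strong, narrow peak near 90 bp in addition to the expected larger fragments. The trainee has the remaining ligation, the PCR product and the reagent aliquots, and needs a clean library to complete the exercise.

1. Handle the peak as ordinary primer dimer, and repeat the PCR with fresh primers at a few lower concentrations. Less excess primer means fewer chances for primers to extend on one another. A peak of this size in PstI libraries from total bean DNA would probably depend on mitochondrial template. These reactions were made from purified lambda DNA, so that source is absent and there are no organelles to deplete with detergent.

2. Include a PCR blank containing water in place of ligation product. The same peak in this tube confirms that the PCR reagents are sufficient to make it. Also carry water through digestion and ligation, which will reveal products that require adapters. Amplified adapter dimer usually lies around 125 to 130 bp.

3. Assemble the reactions on ice with a hot-start polymerase. Primers can pair briefly during setup, and any pair that gets extended becomes an efficient template for later cycles.

4. Check the amount of ligated DNA added, and use only as many cycles as adequate yield requires. Scarce template and prolonged cycling both allow short side products to take up more of the reaction.

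5. Compare the traces before cleanup, since size selection would mask differences between conditions. Choose the primer concentration that gives the least dimer while maintaining the larger products. Lambda has a small genome, so discrete library peaks are normal.

6. Purify the best reaction by the routine gel cut at about 200 to 500 bp. This separates the remaining dimer from the fragments you want and keeps it from inflating the concentration reading.

7. Run a final trace and quantify the library. Sign off the exercise when the expected fragments remain and the short peak is negligible. If it persists, repeat the selection with a lighter gel load, because overloaded lanes separate poorly.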